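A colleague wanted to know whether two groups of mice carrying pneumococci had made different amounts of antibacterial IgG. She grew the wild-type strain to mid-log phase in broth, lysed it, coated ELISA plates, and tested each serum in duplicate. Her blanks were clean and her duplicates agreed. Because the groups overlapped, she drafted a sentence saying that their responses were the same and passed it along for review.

That sentence is premature, because the coating may have concealed a difference. Carriage exposes mice to bacteria growing as biofilms, whose proteins differ from those of broth cultures, so broth lysate can underreport the resulting IgG. She should retest the stored sera and naive controls on biofilm and broth lysates side by side, with protein and detergent matched. Both should come from the wild type, once crystal violet staining shows that it makes substantial biofilm. If it does not, she should add a strain that does. Her revised draft should give both readouts.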